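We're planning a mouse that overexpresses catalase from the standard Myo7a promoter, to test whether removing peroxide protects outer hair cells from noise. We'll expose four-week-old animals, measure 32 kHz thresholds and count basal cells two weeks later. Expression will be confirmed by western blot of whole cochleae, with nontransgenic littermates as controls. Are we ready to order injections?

**Best answer**

Your evidence of expression is pooled, while your outcome comes from one subgroup. A strong overall signal can coexist with a subgroup that was never reached. Cortical tracing in young mice has this trouble: small injections label plenty of neurons but miss the earliest-born, distorting conclusions about birth order. In your case, inner hair cells could supply a handsome band while the cells you count have no extra catalase. You might then dismiss a treatment that they never received.

So hold the order. That promoter reflects only the canonical Myo7a isoform, which makes it strong in inner hair cells, weak in apical outer cells and essentially inactive in basal ones. Their MYO7A is thought to come from another transcription start. Swap it for CAG and a floxed stop, activated by Atoh1-Cre, with Cre-only littermates as controls. At four weeks, score transgene-positive inner and outer cells in each turn, normalising intensity to MYO6. Begin exposures once basal outer cells are shown to express it.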